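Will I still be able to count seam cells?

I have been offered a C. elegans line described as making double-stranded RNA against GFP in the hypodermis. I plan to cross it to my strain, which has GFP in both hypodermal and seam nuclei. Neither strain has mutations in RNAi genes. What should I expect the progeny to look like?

Ask which construct it carries. With an intron-spaced hairpin under dpy-7syn1, expect a dim hypodermis and bright, countable seam cells. Systemic RNAi makes losing both sound inevitable, but this design can act locally. The syn1 variant is apparently the one that spares the seam, and it is preferable because native dpy-7 is weakly expressed in dividing seam cells. The evidence is slim, and other labs get mixed results on spread. Check your progeny by comparing both tissues in carriers and non-carriers, keeping each tissue's exposure at the non-carrier setting.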